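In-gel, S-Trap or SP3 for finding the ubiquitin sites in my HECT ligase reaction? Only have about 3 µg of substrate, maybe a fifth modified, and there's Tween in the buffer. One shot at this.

I'd go in-gel. It reliably removes Tween and separates modified substrate from unmodified protein and free ubiquitin. SP3 suits tiny inputs, but neither it nor S-Trap gives that enrichment, and Tween carryover is a risk.

Run one lane, stain with colloidal Coomassie and cut the region above the unmodified band into two or three slices. Reduce, then alkylate with 40 mM chloroacetamide, since iodoacetamide can mimic GlyGly. Digest overnight with trypsin at about 10 ng/µl, extract into low-bind tubes and skip diGly enrichment. Search with variable GlyGly on lysine and three missed cleavages.

You have only about 600 ng of modified material, so rehearse with that much BSA first. On the day, inject a third to a half and keep the rest, along with the gel pieces.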